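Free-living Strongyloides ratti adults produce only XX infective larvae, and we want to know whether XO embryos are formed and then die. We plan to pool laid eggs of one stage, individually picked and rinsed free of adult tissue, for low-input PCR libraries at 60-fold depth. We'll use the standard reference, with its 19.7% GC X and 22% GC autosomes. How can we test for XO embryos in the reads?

Best answer. Maternal tissue swamping the signal is the first thing people will mention, but your picking and rinsing deals with it.

Think instead about using a deficit in copied material as evidence. Copying can thin out particular sequences, however common they were initially. Synthetic DNA pools can do this during cloning, going in balanced and coming out with designs missing, for reasons still unresolved. If the X is your depleted member, you could discover a class of dying males that never existed.

Pure XX samples of this species can give an X:autosome ratio around 0.68 after amplification, probably because the X is slightly AT-richer. Uncorrected, that reads as 64% XO. Other groups get varying results, so check it in your hands. Make replicate libraries from infective larvae alongside the eggs, matching input, polymerase, cycles, platform and filters. Estimate the XO fraction as 2(1 − R/b), where R is the egg ratio and b the larval one, and claim XO embryos only if R lies below b by more than replicate variation.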